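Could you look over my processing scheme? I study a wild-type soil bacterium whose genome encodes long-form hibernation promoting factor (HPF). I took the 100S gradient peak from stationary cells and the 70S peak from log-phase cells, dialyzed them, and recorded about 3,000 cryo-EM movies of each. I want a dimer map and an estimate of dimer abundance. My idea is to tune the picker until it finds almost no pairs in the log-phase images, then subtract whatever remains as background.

That scheme could give you far too low a dimer count and a picker tuned to reject the particles you want. Your log-phase sample may contain plenty of authentic 100S dimers, perhaps enough to resemble the stationary sample.

Long HPF is a stable dimer in its own right. A ribosome holding it travels in the 70S band with one binding domain unused, and that domain probably catches an empty ribosome later. This explanation is inferred from limited evidence, so measure what happens in your preparation.

1. Most importantly, drop the subtraction. Inspect both datasets expecting a mixture of single and paired ribosomes.
2. For a true negative control, purify ribosomes from a mutant without HPF or without its C-terminal dimerization domain.
3. Mark dimers (D) and monomers (M) yourself on some images from each set. Calculate 2D/(2D+M) for the fraction of ribosomes in dimers. Do not present this grid value as the abundance in cells.
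4. Judge your picker against those marks. The middle of a dimer holds little mass, which throws off centering, and neither 2D nor 3D classification is sure to remove monomers. Switch to manual picking if these problems appear.
5. Verify that partners meet through the same 30S–30S contact again and again, which accidental neighbors will not do. Leave room for several rotational states.
6. Label every dimer by source and classify them all together. Merge the sets if both sources are mixed through the classes.
7. Apply a soft mask to one ribosome or subunit for refinement. Expect much better detail than the flexible whole dimer gives.

If you have dialyzed 70S material left, check it for HPF by mass spectrometry and sediment it again. Finding a 100S peak would tell you that pairing precedes vitrification.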